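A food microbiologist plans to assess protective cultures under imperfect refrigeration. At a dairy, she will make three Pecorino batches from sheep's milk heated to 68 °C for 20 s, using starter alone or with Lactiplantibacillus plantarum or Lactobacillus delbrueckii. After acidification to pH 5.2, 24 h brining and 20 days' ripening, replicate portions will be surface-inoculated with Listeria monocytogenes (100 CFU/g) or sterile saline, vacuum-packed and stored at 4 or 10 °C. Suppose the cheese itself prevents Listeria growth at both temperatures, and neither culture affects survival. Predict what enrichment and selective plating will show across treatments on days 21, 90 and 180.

All three cheeses should give essentially the same result at both temperatures. On day 21, inoculated portions should be positive by enrichment, with counts around or somewhat below 100 CFU/g. On days 90 and 180, counts should be level or lower, with no rise at 10 °C and no advantage from either culture. Saline portions should be negative by both methods throughout.

Preventing growth does not necessarily kill Listeria, which can persist for months in cold, salty, mildly acidic food. The inoculum is close to the plating limit, since spreading a total of 1 mL of a tenfold homogenate yields only about ten colonies. Counts will therefore scatter, and a modest decline could leave plates blank. Enrichment of 25 g starts with roughly 2,500 cells, so it should stay positive unless numbers fall by about three logs or more.

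Could Listeria already in the curd add to such a small inoculum? It would have to be present at tens of CFU/g to shift the counts. Heating at 68 °C for 20 s substantially reduces the usually low numbers in milk, and stray cells from equipment would not multiply in this cheese. The saline portions would also reveal any such background, so it is no reason to alter the prediction.

The treatments will look alike because the cheese already suppresses growth, leaving the protective cultures nothing further to prevent.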